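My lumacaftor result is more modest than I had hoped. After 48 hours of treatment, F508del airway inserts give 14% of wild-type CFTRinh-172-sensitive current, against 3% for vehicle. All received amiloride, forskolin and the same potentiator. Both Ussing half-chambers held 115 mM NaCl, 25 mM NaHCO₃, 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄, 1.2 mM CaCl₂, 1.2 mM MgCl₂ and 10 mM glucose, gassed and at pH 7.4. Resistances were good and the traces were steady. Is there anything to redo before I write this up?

Report the 14% as measured, next to the 3% vehicle value. Rescue does get understated when the recording solution lacks phosphate or the apical side lacks sodium, because corrected F508del then loses an enhancement that wild-type does not depend on. Your chambers held about 3.6 mM phosphate and plenty of sodium on both sides, so that concern does not apply.

Use the usual calculation, 100 × I(treated)/I(wild-type), on the inhibitor-sensitive currents. Show the spread across independent cultures, and give the bath recipe and drug conditions in your methods. Nothing you describe calls for a repeat.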